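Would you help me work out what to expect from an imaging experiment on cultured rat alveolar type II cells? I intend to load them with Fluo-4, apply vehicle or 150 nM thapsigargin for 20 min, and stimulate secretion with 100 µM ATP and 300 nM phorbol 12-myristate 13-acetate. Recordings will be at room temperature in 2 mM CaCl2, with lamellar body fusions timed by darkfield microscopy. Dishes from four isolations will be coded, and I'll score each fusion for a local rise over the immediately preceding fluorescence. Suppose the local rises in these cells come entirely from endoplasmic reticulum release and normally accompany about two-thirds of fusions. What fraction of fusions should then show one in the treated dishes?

Fluo-4 reports cytosolic calcium whatever its source, so the question is what could still produce a local rise after treatment. Incomplete store depletion could, but enough calcium would have to remain to support repeated release. Thapsigargin inhibits the ER pump essentially irreversibly, and 150 nM for 20 minutes should allow substantial emptying even at room temperature. Losing the initial sharp ATP-evoked peak would confirm this in your recordings.

With 2 mM calcium outside, depletion will also trigger store-operated entry and raise the background. That is a broad, sustained signal, so it should rarely pass as a local step timed to fusion. It could hide such steps if Fluo-4 approached saturation, but a typical plateau should leave headroom, which you can check with ionomycin at the end. Masking would not raise your predicted fraction, although it could make a non-ER signal appear to vanish.

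Under your assumption, expect close to zero of the treated fusions to show a local rise, apart from chance scoring, against about two-thirds with vehicle. Phorbol ester and calcium entry should still support fusions for you to score. If rises persist near the control frequency after the ATP peak has gone, that would argue against an ER origin and point toward a source such as calcium entry at the fusion site.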